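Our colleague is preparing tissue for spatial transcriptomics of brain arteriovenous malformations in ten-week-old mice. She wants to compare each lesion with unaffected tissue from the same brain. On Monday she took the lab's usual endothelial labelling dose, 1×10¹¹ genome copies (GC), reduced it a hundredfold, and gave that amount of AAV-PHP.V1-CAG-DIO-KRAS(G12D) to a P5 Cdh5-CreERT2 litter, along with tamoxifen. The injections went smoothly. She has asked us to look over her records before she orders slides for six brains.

The slide order should wait, because this litter is unlikely to supply the tissue she needs. A hundredfold reduction feels cautious, but it starts from a dose designed for widespread transduction. Her 1×10⁹ GC can be expected to seed close to 60 malformations per brain. That leaves little confidently unaffected tissue, and any ten-week survivors may be unrepresentative. She should alert the veterinary staff and consider collecting these pups within two weeks of injection.

For the next litters, she should derive the dose from the lesion count, allowing roughly 1.6×10⁷ GC per lesion. About 3×10⁷ GC gives two on average and permits survival to adulthood. She can deliver it retro-orbitally as 10 µL at 3×10⁹ GC/mL, keeping P5 and a same-session subcutaneous dose of 100 µg tamoxifen.

The conversion is only approximate. A pilot of her lot at 1×10⁷, 3×10⁷ and 1×10⁸ GC should establish counts, spacing and ten-week survival. If 80% survive and 85% carry a lesion, six usable brains require nine Cre-positive pups, plus spares. She should survey each whole brain before selecting blocks.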